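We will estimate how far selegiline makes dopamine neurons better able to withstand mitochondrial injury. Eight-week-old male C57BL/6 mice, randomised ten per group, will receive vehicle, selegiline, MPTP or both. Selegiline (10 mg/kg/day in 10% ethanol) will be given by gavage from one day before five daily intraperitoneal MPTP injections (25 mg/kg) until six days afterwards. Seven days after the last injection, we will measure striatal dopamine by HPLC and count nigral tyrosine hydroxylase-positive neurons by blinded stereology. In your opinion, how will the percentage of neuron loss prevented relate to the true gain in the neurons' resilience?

I need to follow the injury from the syringe to the neuron, because the comparison only measures resilience if both MPTP groups receive the same mitochondrial insult. MPTP itself is a precursor. It enters the brain, where monoamine oxidase B, largely in astrocytes, starts its conversion to MPP+. That product enters dopamine neurons through the dopamine transporter and inhibits complex I. Unconverted MPTP is cleared with little harm.

Selegiline irreversibly inhibits monoamine oxidase B. At 10 mg/kg daily, starting beforehand and continuing through every injection, it should block most of that conversion, even allowing for first-pass loss after gavage. The neurons in the combined group will therefore meet far less MPP+. This is large enough to explain essentially complete protection with no change in the neurons at all. The selegiline-only group cannot correct for it, since those mice have no MPTP to convert.

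Further along, the readouts have their own distortions. Selegiline slows dopamine breakdown, which can raise the HPLC value, and injured neurons can lose tyrosine hydroxylase staining at seven days without dying. A Nissl count would help with the latter, but both are secondary to the unequal exposure.

I expect the percentage of loss prevented to be high, perhaps near 100%, and to greatly overstate any true gain in resilience, which could be zero. This design cannot separate the two. Measuring striatal MPP+ in satellite mice roughly 90 minutes after injection would show the exposure difference. To test resilience, I would use an insult that bypasses monoamine oxidase B, such as directly delivered MPP+, and check that uptake is equal, since selegiline and its amphetamine metabolites can affect the transporter. Starting selegiline only after MPP+ has cleared is another option, although that measures rescue after injury.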